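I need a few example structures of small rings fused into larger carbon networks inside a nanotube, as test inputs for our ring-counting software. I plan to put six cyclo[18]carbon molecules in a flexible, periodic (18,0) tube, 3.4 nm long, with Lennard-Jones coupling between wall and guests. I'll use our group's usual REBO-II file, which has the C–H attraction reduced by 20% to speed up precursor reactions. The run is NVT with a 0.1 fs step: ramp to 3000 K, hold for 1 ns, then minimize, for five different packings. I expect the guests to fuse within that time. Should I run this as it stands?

The modified potential is the first thing to examine, since a change made for precursor chemistry could carry over into other reactions. Here, however, both cyclo[18]carbon and the periodic tube are pure carbon, and there are no ends to cap with hydrogen. A change confined to the C–H attraction is never evaluated, so it cannot affect the forces.

The Lennard-Jones coupling does more than confine the guests. If it is the only interaction between wall and guests, it also prevents them from bonding to each other. That would limit a study of real chemistry at 3000 K, but it suits the aim of obtaining a separate network inside a tube. A defect-free wall should usually survive a nanosecond at that temperature.

Next is whether the guests will meet and react. The tube is about 1.4 nm across and each ring about 0.74 nm, so six rings in 3.4 nm fit but are crowded. Periodicity prevents escape, and hot, flexible rings of two-coordinate carbon have many opportunities to cross-link. The short cutoff of REBO-II can distort barriers and ring populations, and some chains may remain, but software test inputs do not need realistic kinetics or yields. The 0.1 fs step is conservative, and ten million steps for roughly 700 atoms is affordable.

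Finally, minimizing directly from the hot state will preserve strained rings and other defects. These add useful variety for a ring counter, and five packings provide several chances of getting suitable structures.

Fusion within the hold is likely, although the products will probably be irregular networks or partial cages. The simulation can be run as it stands.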